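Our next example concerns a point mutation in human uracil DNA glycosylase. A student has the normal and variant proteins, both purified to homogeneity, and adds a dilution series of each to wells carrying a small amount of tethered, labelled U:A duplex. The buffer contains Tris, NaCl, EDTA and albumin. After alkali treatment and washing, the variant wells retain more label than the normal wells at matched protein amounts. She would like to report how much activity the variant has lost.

Before believing weak cleavage on a plate, ask what else went into the well. Crude nuclear extract can look inactive, increasingly so above roughly half a microgram, probably because its DNA-binding proteins cover the scarce substrate. That is when you need nonspecific competitor DNA. Our student, however, is adding purified proteins. There are no accompanying proteins to hide the uracil, so her buffer is fine and she can analyse the plate she has.

She uses the normal enzyme as her standard and fits retained signal to y = A·exp(−Bx) + C, with x as activity. Each variant reading then gives x = −ln[(y − C)/A]/B. She leaves out readings near the plateau, where a little noise produces a large error, and checks that calculated activity scales with protein and that lesion-free duplex stays intact.

Finally, she divides the variant's activity per nanogram by that of the normal enzyme. The extra retained label means just what she thought: her variant preparation excises uracil more slowly under these conditions.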